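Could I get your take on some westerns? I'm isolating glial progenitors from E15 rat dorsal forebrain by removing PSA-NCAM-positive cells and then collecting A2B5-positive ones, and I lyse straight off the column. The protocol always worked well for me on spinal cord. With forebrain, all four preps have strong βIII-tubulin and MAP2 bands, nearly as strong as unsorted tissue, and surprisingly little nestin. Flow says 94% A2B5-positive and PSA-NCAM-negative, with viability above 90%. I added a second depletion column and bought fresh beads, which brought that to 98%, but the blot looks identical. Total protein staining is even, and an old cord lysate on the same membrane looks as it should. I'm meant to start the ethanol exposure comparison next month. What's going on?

Most likely you're purifying young neurons, because the markers don't mean the same thing in the two tissues. In cord they select glial progenitors, whereas in E15 dorsal forebrain roughly three quarters of A2B5-positive, PSA-NCAM-negative cells can be postmitotic neurons. That explains the low nestin, and why better purity changed nothing. Cutting contaminants from 6% to 2% should have weakened the bands if they were the source. Your cord lysate and even loading clear the blot itself.

A less likely possibility, which could add to the first, is that your digestion strips PSA-NCAM, so neurons escape depletion and also read as negative by flow. Compare PSA-NCAM staining on unsorted cells after your usual digest and after gentle mechanical dissociation. If the enzyme reduces it, shorten the digest or allow a couple of hours' recovery before labelling. That would improve depletion, but may leave you very few cells.

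The quickest check of identity is to plate some of your final fraction for two to four hours and stain for βIII-tubulin, nestin, Sox2 and Ki67, plus Tbr1 if you have it, with cord cells alongside. I'd expect mostly βIII-tubulin-positive, Ki67-negative cells. If so, more columns or FACS on these markers won't help.

For the ethanol work, stay at E15 but grow the selected cells for about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/ml bFGF, passaging twice. The neurons attach and survive poorly, so they drop out. Don't substitute PDGF-AA, which keeps the neurons and loses the progenitors. Confirm that βIII-tubulin is gone, and that the cells make O4-positive oligodendrocytes with PDGF-AA and T3/T4, and GFAP-positive astrocytes with 2% serum. If you need uncultured cells, stay with cord, or select on PDGFRα from E20 to P2 cortex if OPCs suit your question.

Start a pilot now. If you're comparing regions, include age-matched cord cultured identically, or a difference in ethanol sensitivity could simply reflect age or time in culture.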